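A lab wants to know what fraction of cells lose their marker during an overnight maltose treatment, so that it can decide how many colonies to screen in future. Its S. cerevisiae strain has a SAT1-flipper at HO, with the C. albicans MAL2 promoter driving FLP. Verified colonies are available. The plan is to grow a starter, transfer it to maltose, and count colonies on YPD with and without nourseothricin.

Viable cells form colonies on plain YPD, whereas only cassette carriers do so under selection. For equal volumes of one dilution, retention is therefore R = selective count / plain count.

If both cell types grow equally fast and a fraction E of carriers converts, then R(after) = R(before) × (1 − E). Hence E = 1 − R(after)/R(before). A useful starter must supply plenty of cells with high retention.

Drug-free broth cannot guarantee that, because this promoter leaks even on glucose. Nourseothricin broth is also unsuitable, because S. cerevisiae carrying this cassette grows poorly in it. Continual excision is the probable but unproven reason. Selective agar provides both growth and selection, so the starter should come from a plate.

Streak on YPD containing 10 or 75 µg/mL nourseothricin, at a dose that stops the parent, for two to three days at 28–30 °C. Patch onto the same medium for one to two days. Scrape up the cells, measure R(before), and inoculate drug-free YP-maltose. After a night at 28 °C, measure R(after). Expect roughly one sensitive colony per 1/(1 − R(after)) screened.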